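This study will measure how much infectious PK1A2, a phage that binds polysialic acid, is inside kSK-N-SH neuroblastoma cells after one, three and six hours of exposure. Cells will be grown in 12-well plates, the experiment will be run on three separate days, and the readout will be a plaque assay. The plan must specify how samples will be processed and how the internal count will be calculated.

**Outcome.** At each time, we will calculate internalized plaque-forming units (PFU) as lysed PFU − unlysed PFU, after removing surface phage by competition with soluble polysialic acid.

**Rationale.** A cold acid wash leaves PK1A2 attached to these cells, where it can be counted as internalized, and it alters their morphology. Trypsin, subtilisin and proteinase K inactivate the free phage incompletely or not at all. The competition protocol removes all visible surface phage without apparent changes in morphology. Its warmth, medium and repeated washes may contribute, so we will follow it whole.

**Processing.** Every sample will be handled as follows.

1. We will wash the cells twice with culture medium.
2. We will incubate them three times, for five minutes each, in medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂.
3. We will wash five times with PBS.
4. We will trypsinize briefly, pellet at 400 × g for four minutes and wash twice with PBS.
5. We will divide the suspension equally, lyse one half in a buffer that preserves infectivity, and titer both halves together.
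6. We will subtract the unlysed titer from the lysed titer and normalize to cell number.

**Validation.** Cells loaded with fluorescent phage at 4 °C, which permits binding but inhibits uptake, will be imaged unstripped, stripped with competitor and stripped without it. The full protocol should bring surface signal to background. We will also look for new vesicles, because uptake begins within 15 minutes at 37 °C and some phage may enter during stripping. In cells loaded warm, phage-containing vesicles should remain visible.

**Reporting.** We will show both titers and their difference, treating each day as one independent replicate. We will accept runs in which the unlysed titer is a small fraction of the lysed titer, and repeat the others after rechecking removal.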